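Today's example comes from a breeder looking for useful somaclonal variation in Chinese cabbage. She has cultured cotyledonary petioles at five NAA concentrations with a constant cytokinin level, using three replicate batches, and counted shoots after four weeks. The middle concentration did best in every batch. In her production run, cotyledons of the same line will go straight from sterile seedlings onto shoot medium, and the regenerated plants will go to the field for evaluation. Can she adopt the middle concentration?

Ask when a hormone test like this would mislead her. It happens when the medium is chosen on clean explants and then used after Agrobacterium infection. Infected tissue may make only half as many shoots, and it tends to need more NAA. In that setting you would tune the auxin on inoculated explants. You would also try germinating the donors on 50 µM tenoxicam to dampen their defences, since giving it at later stages does not help.

Now follow her cotyledons. They go directly from a sterile seedling to the shoot plate, and never meet a bacterium. The tissue she tested is in the same condition as the tissue she will use. So yes, she should take the middle concentration and proceed in the ordinary way.

First, she confirms that each score is total shoots divided by all explants plated, including those that produced nothing, and that the winning plates bear healthy shoots. Agreement among her batches is reassuring, and having poorer results on both sides tells her that the range was wide enough.

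Second, she germinates sterilised seed on her normal medium. There is no infection loss to offset, so she has no reason to add tenoxicam.

Third, she works out the scale. She divides the number of plants she wants by her measured shoots per explant, and adds a margin for losses during rooting and hardening.

Fourth, she cuts cotyledons at the same seedling age as before and plates them on the chosen medium, keeping cytokinin, spacing, temperature and lighting unchanged. Raising the NAA would only move her towards concentrations she already knows are worse.

Finally, she counts at four weeks, roots the shoots, labels them by explant and hardens them for the field. Her original test answered exactly the question she needed to ask.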